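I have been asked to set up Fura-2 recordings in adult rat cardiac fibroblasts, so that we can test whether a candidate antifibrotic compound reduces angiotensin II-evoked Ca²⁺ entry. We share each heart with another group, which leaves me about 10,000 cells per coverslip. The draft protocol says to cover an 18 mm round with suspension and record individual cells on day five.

First I need the density. Dividing 10,000 by π × 18²/4 gives about 40 cells/mm². That worries me, because adult mouse cardiac fibroblasts grown so thinly turn myofibroblast-like, with weaker release and sometimes no measurable entry. If rat cells do likewise, our compound will have nothing to inhibit.

Confining my allowance to a spot at most 6 mm wide would put me above 300 cells/mm². I will pre-plate for a day, resuspend at 1,000 cells/µL, and set 10 µL on dry glass. The drop gets one to two humidified hours to attach before I add 1–2 mL of medium. For the final 24 hours, 0.01% bovine serum albumin replaces serum. I will record away from the rim.

The target comes from thin evidence in mice, so I must verify it in rat. I will run a density series, checking α-smooth muscle actin and entry after 100 nM angiotensin II. Compound and vehicle cultures also need matching ages and final densities, since slowed growth could pass for channel inhibition.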